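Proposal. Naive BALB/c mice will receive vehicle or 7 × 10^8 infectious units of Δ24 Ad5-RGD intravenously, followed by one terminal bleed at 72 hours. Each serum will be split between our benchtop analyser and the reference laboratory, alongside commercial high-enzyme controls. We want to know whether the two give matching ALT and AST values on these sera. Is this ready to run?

Review. A lone sampling time invites caution, because it can hide an injury that follows another timetable. With Δ24 vectors, enzymes can rise at about 12 hours, probably through capsid-associated death of liver macrophages, or at 48–72 hours, in connection with viral gene expression. Labs report differing patterns, so anyone judging safety must check both times in their own system.

A missed peak misleads, however, only when the sample is taken to represent the animal's whole course. Your comparison is between two instruments reading the same serum. These mice may well have an early rise that has gone by day three, but both aliquots share that history, and the commercial controls supply high values regardless.

Go ahead with the single bleed. Handle the aliquots identically, plot each pair's difference against its mean, and report the agreement.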